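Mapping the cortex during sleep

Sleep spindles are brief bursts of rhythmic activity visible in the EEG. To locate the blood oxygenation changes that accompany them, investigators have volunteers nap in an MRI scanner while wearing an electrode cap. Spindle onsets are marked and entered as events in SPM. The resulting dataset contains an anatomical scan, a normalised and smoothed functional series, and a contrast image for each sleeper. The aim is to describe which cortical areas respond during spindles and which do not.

The usual approach is to threshold the group map and call the blank areas unresponsive, but this assumes that they were analysed. SPM by default retains only voxels above 80% of global mean intensity in every volume, and the group model uses only voxels retained in everyone. EEG hardware, probably its cabling, can darken cortex enough to fail this rule. One sleeper can therefore erase a region, and no statistical threshold will bring it back.

The essential step is to check coverage. Display the group mask and all first-level masks over the anatomy, and compute the included fraction of each region of interest. Then examine each mean functional image, comparing dark patches with the mask gaps and the cable route. If coverage and intensity are intact, no correction is needed.

Where excluded cortex still carries signal, work on the normalised, smoothed images as follows.

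1. Compute each sleeper's mean image, M.
2. Average these means to obtain G.
3. Form C = G / M at each voxel, guarding against values of M near zero.
4. Multiply all of that sleeper's volumes by C.
5. Estimate the first-level and group models again, and verify that the new masks include the region.

Darkening common to all sleepers survives this procedure, because it is present in G. If gaps persist, lower the intensity threshold and provide an explicit brain mask.

Evidence for rescaling is limited, and it is not known to outperform changing the mask, so test the outcome. Regress the spindle responses on regional attenuation, 1 − M / G. An association suggests lingering artefact, while its absence in a small sample offers only modest comfort. Because noise is scaled along with signal, temporal signal-to-noise ratio does not improve. Compare it between hemispheres before directly testing any asymmetry in homologous regions with matched coverage. Report cortex without usable signal as not assessable.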